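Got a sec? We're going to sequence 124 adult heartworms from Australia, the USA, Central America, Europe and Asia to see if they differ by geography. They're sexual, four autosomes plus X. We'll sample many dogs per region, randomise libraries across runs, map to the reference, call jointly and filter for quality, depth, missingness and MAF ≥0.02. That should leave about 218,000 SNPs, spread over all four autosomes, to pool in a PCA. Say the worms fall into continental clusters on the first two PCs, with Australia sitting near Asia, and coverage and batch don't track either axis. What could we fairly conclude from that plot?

PCA finds the directions along which many SNPs vary together across individuals. In a sexual species, recombination and independent assortment keep breaking up associations between distant sites, so when SNPs on different chromosomes vary together, shared ancestry is the usual reason.

Since you're pooling everything, it's natural to wonder whether one region, such as a large inversion, could be driving the plot. It would need enough tightly linked SNPs to outweigh the rest of the genome, and its haplotypes would have to sort by continent. A segregating inversion typically splits samples into three genotype groups along one axis, often within the same location. You'd have several geographic clusters across two axes, from about 218,000 SNPs spread over four autosomes, in a parasite whose populations are separated by oceans. Ordinary drift across the genome explains that far more readily, and nothing you describe points to a dominant block. Sampling many dogs guards against the clusters being families, and you've covered batch and depth.

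So you can fairly conclude that these heartworms are genetically structured by continent, consistent with limited gene flow between regions, and that the Australian worms are most similar to the Asian ones on the main axes of variation. That fits shared ancestry or historical movement between the two, though a PCA doesn't give the direction or date. I'd present it as continental population structure with an Australia–Asia affinity.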